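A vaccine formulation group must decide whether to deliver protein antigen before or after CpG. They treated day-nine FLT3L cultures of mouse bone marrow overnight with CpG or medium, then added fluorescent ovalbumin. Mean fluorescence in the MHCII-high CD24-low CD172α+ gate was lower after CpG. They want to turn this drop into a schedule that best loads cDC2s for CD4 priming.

A schedule based on that drop could mistake a change in which cells are present for a change in what each cDC2 captures. The reason follows from how the mean arises.

1. The gate collects CD115+ CX3CR1+ DC-lineage precursors (P), immature cDC2s (I) and mature cDC2s (M). With fractions f summing to one and arithmetic mean uptakes u, the signal is:

   U = fP × uP + fI × uI + fM × uM.

2. In untreated cultures, fP can be one half or more, and uP far exceeds the other uptakes. The first term can therefore dominate, although it comes from cells that prime poorly.

3. Overnight CpG depletes precursors and increases mature cDC2s. U can thus fall even if every u stays constant.

4. The schedule depends on a different quantity:

   U(cDC2) = (fI × uI + fM × uM) / (fI + fM).

   This cannot be recovered from U alone, so the subsets must be measured.

5. Repeat both treatments, giving labelled ovalbumin for one hour at 37°C and at 4°C. Stain cold for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83.

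6. Gate live CD11c+ B220− singlets, then MHCII-high CD24-low CD172α+ cells. Using fluorescence-minus-one controls, assign CD115+ CX3CR1+ events to P. Divide the double negatives into I (CD83−) and M (CD83+). This separation matters most.

7. Count each f directly, since proportions are not well established across laboratories. Obtain each u by subtracting the 4°C mean from the 37°C mean, then compare uI, uM and U(cDC2) between treatments.

8. Because uptake does not establish priming, test both delivery orders with a 30-minute pulse of 100 µg/mL ovalbumin. Wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days, tracking survival.

Choose the order by the yield and priming strength of double-negative cDC2s. Any schedule for animals needs its own test, as these precursors have no established counterpart in vivo.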